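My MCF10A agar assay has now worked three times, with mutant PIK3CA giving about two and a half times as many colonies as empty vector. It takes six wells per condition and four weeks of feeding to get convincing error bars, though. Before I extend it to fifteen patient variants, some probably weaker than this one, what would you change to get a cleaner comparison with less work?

I'd move the comparison to EGF-independent growth in 96-well plates and keep agar for confirmation. PIK3CA mutants keep MCF10A growing without EGF while controls largely stall, which should give a wider window within a week.

1. Pilot with empty vector, wild-type PIK3CA and your mutant. Try 0, 0.2 and 20 ng/ml EGF, each with normal and reduced insulin, since the standard 10 micrograms/ml drives PI3K and can mask weak variants.
2. Seed about 1,500 cells per well, wash the next day, and switch to test medium with 2% horse serum. Read ATP or crystal violet at the switch and five to six days later.
3. Compare variants with wild type, since overexpression alone can contribute. Use matched low-multiplicity transductions and check p110 alpha levels by blot.
4. Run four wells per variant from three independent transductions, which tell you more than extra wells. Avoid edge wells, and scale results between wild type and your current mutant on every plate.
5. Confirm three or four variants spanning the range in agar, measuring colony size as well as number.

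If anchorage independence itself is the claim, use ultra-low-attachment plates with an ATP reading at day 7 instead. Either way, include one suspected weak variant in the pilot, because it may need a trace of EGF to show an advantage.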